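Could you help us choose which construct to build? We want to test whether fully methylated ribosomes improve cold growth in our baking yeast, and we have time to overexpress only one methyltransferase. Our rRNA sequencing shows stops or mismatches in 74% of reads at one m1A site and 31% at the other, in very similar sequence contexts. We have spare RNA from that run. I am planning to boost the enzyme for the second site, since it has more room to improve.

Picking the weaker signal is the natural move, but it treats every correctly copied molecule as unmethylated. Reverse transcriptase can read through m1A without a trace, at rates that differ even between similar contexts. Your second site may already be nearly full, leaving overexpression nothing to add.

Before cloning, isolate a fragment spanning each site from the spare RNA. Digest each and run LC-MS with an isotope-labelled internal standard. Occupancy is m1A/A times the fragment's adenosine count. Target the site with the larger measured shortfall, treating differences within the roughly 10% error as unresolved.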